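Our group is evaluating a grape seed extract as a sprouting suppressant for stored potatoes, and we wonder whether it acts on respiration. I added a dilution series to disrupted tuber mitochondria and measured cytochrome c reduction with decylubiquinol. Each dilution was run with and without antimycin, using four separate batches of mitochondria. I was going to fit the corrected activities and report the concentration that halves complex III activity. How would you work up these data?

Your absorbance signal arises whenever cytochrome c gains an electron, whether from complex III or from a side reaction. Grape seed polyphenols can donate or carry electrons, and their contribution need not be equal with the enzyme running and blocked. Corrected activity can therefore fall simply because the antimycin rate rises, despite your matched blanks.

Before fitting anything, plot the total rate T, the antimycin rate B and S = T − B against extract concentration on one absolute scale. Calculate each batch's changes from its vehicle, with confidence intervals across batches, and use ΔS = ΔT − ΔB to trace the loss.

Inhibition is supported if T drops while B stays level. If B climbs and T holds within a narrow interval, report that the loss came from the insensitive rate and does not demonstrate inhibition. Both effects may occur together.

The interfering dose must be found in your own assay. Wherever B climbs, run mitochondria-free extract with cytochrome c, with quinol and with both, remembering that a bypass might need membranes. Then measure oxygen consumption, since interference can also mask true inhibition.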